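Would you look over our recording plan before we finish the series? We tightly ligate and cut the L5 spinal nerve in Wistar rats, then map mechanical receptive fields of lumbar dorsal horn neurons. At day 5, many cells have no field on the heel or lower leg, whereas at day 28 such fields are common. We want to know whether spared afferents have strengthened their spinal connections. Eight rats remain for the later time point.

Reporting stronger spared connections now could mistake peripheral regrowth for spinal plasticity. Transected L5 fibers can circumvent the ligature, respond to sciatic stimulation by two weeks, and reach the paw in three to four. By day 28, they may supply the very skin where your new fields appear.

Use the remaining rats as follows.

1. View the ventral aspect of the tie through a dissecting microscope. Look closely for translucent tissue joining the stump to the distal nerve, even if the knot is sound.

2. Map the fields, free the stump, cut it and all regrowth where the nerve was first injured, and map again. This is the decisive step.

3. End by stimulating the sciatic nerve while recording from centrally cut L5 dorsal root filaments, 30–50 µm thick. Cover most of the root. Any evoked activity means that you have not confirmed disconnection.

Fields that persist after a verified cut are supplied by spared afferents. Fields that vanish may have been supplied by L5, or may have depended on excitability maintained by its spontaneous firing, which re-cutting also largely removes.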